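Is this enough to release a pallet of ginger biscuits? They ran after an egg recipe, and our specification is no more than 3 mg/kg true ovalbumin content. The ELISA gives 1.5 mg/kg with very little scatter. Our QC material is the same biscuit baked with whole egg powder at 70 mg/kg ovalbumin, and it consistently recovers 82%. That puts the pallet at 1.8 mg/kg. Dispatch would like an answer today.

Best answer: Keep it on hold. Dividing your reading by the limit gives 0.50, so the pallet fails if recovery is under 50%. Baked egg that recovers around 80% at your QC level can recover only 35–40% at trace levels, with equally little scatter. That would mean roughly 4 mg/kg. Those figures rest on limited evidence, so you need your own.

Using egg powder diluted in flour, bake biscuits at 0, 1.5, 3, 6 and 15 mg/kg ovalbumin. Assign each value from ovalbumin added divided by weight after baking. Run several extractions of each with the pallet samples.

Unless recovery proves constant, plot true content against mean reading and draw straight lines between neighbouring points. Read your sample from that plot, without going below the lowest egg-containing point. This compares it with biscuits that lose signal to a similar degree.

Finally, bake an independent batch at 3 mg/kg to verify the plot. The pallet can go only if its reading is lower than that batch's by more than your measurement uncertainty.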